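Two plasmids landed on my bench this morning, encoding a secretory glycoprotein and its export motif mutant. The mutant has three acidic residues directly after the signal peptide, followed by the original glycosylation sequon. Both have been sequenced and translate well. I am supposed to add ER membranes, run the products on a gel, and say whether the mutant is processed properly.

I should run each construct beside its acceptor asparagine-to-glutamine counterpart, read the proteinase K-protected bands, and digest with Endo H. Sequencing cannot establish glycosylation, because acidic residues here can prevent it despite an intact sequon and normal cleavage. Wild type can be glycosylated even with its receptor binding alongside during translation.

A mutant lying 2–3 kDa below wild type, matching both counterparts and unmoved by digestion, is cleaved but unglycosylated. If digestion lowers it, it has a glycan. Findings vary between labs and acidic mutants, so I won't presume either answer.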